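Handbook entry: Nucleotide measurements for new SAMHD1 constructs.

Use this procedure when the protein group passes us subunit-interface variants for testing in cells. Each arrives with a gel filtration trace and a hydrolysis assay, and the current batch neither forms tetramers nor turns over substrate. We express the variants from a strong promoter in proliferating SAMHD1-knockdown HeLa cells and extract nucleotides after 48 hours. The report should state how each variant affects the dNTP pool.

It is customary to expect such variants to match empty vector. That can overestimate the remaining pool, because an overexpressed protein with faulty assembly or activation may still lower dNTPs.

1. Sort the mutations into catalytic and regulatory classes. Allow for partial depletion by regulatory ones, including interface variants and allosteric D137A, since their catalytic residues remain.
2. Run D207N at matched expression beside wild type and empty vector. It serves as the null because cellular conditions cannot repair a broken active site.
3. Compute R = (vector − variant) / (vector − wild type) for every nucleotide across independent transfections. This scales depletion from none at zero to wild-type at one. D207N should score near zero.
4. If R is reliably positive, reduce expression toward endogenous levels and repeat in knockout cells. These checks probe two unproven explanations, protein abundance and help from residual subunits.
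5. Verify the ranking with a second dNTP assay. Findings vary between laboratories, and the pattern may not carry over to our HeLa line.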